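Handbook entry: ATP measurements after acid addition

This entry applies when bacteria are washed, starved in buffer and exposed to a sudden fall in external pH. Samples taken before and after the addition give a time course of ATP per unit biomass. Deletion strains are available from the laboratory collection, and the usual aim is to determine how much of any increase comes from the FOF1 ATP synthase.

1. Include wild type and both F1 and FO deletions, because cells lacking FO can still gain ATP after acid.
2. Give portions of every starved batch acid, mock treatment or 5 mM glucose. Glucose tests ATP production that needs no synthase.
3. Reject as background any mutant responding weakly to glucose. A flat F1-deletion acid trace may simply reflect impaired metabolism.
4. Subtract only a passing mutant's mock-corrected acid response from wild type's, since an impaired blank can inflate the estimate. Treat the difference as provisional, and give no figure if neither passes.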